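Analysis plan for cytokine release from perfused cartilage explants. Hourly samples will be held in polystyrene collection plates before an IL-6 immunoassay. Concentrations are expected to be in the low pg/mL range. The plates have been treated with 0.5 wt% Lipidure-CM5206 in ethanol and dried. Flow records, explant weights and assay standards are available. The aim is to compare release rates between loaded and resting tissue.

We will use the plates as prepared and apply the standard analysis. Coating solvent becomes a concern when this polymer is applied to PDMS, where deposition from ethanol may leave adsorption essentially unchanged. A chloroform-rich mixture helps there, probably by swelling the elastomer so that it retains the chains. Our coated surface is polystyrene, for which ethanol is the customary solvent and which chloroform would damage. No recoating or solvent-related adjustment is planned.

Concentrations will be read from a four-parameter logistic standard curve. Release rate will equal the concentration above the medium blank, multiplied by flow rate and divided by explant mass. Hourly rates will be averaged within each explant, and the difference between loaded and resting groups will be reported with a 95% confidence interval, accounting for donor.

Routine quality control will include a low IL-6 standard held in the plates for the same time as the samples. Its recovery will be reported, and readings below the quantification limit will be flagged.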